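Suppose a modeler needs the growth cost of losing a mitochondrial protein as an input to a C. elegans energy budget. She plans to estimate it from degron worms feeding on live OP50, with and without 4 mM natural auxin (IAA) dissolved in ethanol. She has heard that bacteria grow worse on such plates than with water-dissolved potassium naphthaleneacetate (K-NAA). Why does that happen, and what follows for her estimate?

Ethanol, the free-acid form or both are probably responsible, but they change together, and purity might contribute.

Worm growth depends on protein, food and chemical exposure. Assuming these effects add:

Measured slowing = depletion cost + underfeeding cost + direct chemical cost.

Isolating the first term means limiting the others, so she should start with 1 mM K-NAA and subtract the slowing in untagged worms, assuming they respond similarly. Since phenotypes can differ between auxins, with neither consistently better, she should pilot both against matched solvent controls before fixing the model's parameter.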